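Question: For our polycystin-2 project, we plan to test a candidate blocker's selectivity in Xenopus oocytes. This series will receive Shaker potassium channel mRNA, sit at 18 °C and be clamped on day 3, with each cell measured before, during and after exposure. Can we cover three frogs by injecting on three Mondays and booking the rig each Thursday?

Best answer: Most people would worry about expression varying between frogs, but each cell is its own control.

Your bookings also rely on a stock waiting time, which can make anything unusually slow appear inactive. Certain enzyme inhibitors, for instance, are mistaken for reversible ones when tested hours before their grip becomes permanent. Wild-type polycystin-2 is vulnerable in this way, since 90 ng yields current at day 7 but none detectable at days 3–5, and substituting F604P can reverse the response to polycystin-1.

For that problem to arise, the channel must be slower than those for which the schedule was devised. These oocytes express Shaker, a classic of the method, which routinely gives large currents within two or three days.

Book the three Thursdays. Express block relative to each cell's starting current, and summarise the results by frog.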